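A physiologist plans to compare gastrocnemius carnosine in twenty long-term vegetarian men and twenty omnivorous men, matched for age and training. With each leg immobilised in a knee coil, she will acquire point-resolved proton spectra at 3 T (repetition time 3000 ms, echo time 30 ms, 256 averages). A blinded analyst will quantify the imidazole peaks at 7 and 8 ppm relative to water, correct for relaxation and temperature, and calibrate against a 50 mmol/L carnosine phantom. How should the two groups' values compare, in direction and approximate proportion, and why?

Let's start with supply. Muscle makes carnosine from histidine and β-alanine, with β-alanine limiting. Omnivores obtain it from meat and fish as well as their own metabolism, whereas vegetarians depend almost entirely on what they make.

Could protein histidines inflate our peaks? They are plentiful, and a shared background would not cancel from a ratio, so it would shrink the percentage difference. To halve that difference, however, it would have to rival the carnosine signal. Rings in large or immobilised proteins lose their signal within roughly a few milliseconds, leaving little at a 30 ms echo, and the broad remainder goes into the baseline. Free histidine is visible but roughly a tenth as abundant as carnosine or less, so it barely changes our comparison.

We should also ask what differs between leg and phantom. Water referencing handles coil loading, and relaxation and temperature are corrected. Residual errors in muscle water content or peak visibility, especially for the broader 7 ppm peak, could shift absolute values. They should scale both matched groups alike, though, and muscle water is unlikely to differ between them by more than a few percent.

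We therefore expect the vegetarians to average roughly 20–25% lower, or about three quarters to four fifths of the omnivores' value, with overlap between individuals. As a rough illustration, omnivores at 8 mmol/L would put vegetarians near 6 to 6.5 mmol/L. That gap should reflect a real difference in carnosine caused by lower dietary β-alanine supply.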